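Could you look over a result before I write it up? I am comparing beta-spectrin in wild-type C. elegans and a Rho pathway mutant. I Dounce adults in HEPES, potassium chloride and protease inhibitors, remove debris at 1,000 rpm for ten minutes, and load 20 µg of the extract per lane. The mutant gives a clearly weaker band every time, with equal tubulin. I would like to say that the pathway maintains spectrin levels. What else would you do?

Your buffer contains no detergent, and you discard a pellet before measuring a protein that binds membranes. That gentle spin is a fractionation. It can bring down plasma membrane and large organelles, and the share of spectrin going with them may depend on genotype. This alone can imitate a twofold loss, and neither repeats nor tubulin will correct it.

The first and third steps below matter most.

1. Measure the total with no spin. Boil about 100 adults per strain in 60 µl of lysis and sample buffer containing SDS, and load about 25 worms' worth per lane.
2. Dounce matched animals without detergent, checking that both strains break equally well. Save some input and immediately spin the rest as usual. Record the g-force, because rpm depends on the rotor.
3. Resuspend each pellet to the volume of its supernatant. Boil both in sample buffer and load equal volumes. Loading 20 µg of each would distort their proportions.
4. Confirm that the pellet signal P and supernatant signal S add up to roughly the equivalent input. Calculate p = P/(P + S) for each strain.
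5. If tubulin partitions alike in both strains, check that the mutant-to-control ratios satisfy supernatant ratio = total ratio × (1 − p_mutant)/(1 − p_control).
6. To resolve smaller membranes, spin the supernatant successively faster, matching volumes each time, and identify the fractions with compartment markers.

Repeat this with independent preparations, since there is no established correction factor to borrow.

A lower total with unchanged p supports your claim. A higher p with an undiminished total means that spectrin has redistributed, and both changes can occur together. If p shifts, image spectrin against a membrane marker. Aggregates and unbroken tissue also sediment, so a stronger pellet band does not establish membrane recruitment.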